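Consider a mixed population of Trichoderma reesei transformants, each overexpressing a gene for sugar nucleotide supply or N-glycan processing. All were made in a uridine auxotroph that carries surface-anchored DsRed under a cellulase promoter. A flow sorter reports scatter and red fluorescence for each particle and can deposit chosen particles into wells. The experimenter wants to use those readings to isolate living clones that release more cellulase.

A cell's fluorescence can reveal an improved process only if that process has been limiting reporter output. As a rough model, write output = min(S, C), where S is the rate of protein synthesis and C is the capacity to process it.

This library mainly changes C. In a 13-hour germling, S is probably below C, so parent and improved clone both give S, and no gate separates them. After days of induction, S may exceed the parent's capacity, allowing better clones to pull ahead. By then the fungus is too tangled for a nozzle. Digesting its wall solves that problem, and the resulting protoplasts retain usable DsRed even though the reporter is surface-anchored.

The procedure follows, with the parent treated identically.

1. Build biomass from fresh spores in minimal medium plus 2% glucose at 28 °C for 24 hours.
2. Raise S by transferring one-tenth volume to minimal medium plus 2% microcrystalline cellulose for 72 hours at 160 rpm.
3. Incubate harvested hyphae with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer at 30 °C until many protoplasts appear.
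4. Remove solids by filtration, and protect the cells with about 1 M sorbitol and low sorting pressure.
5. Verify a bright tail beyond the parent. Deposit its brightest members individually in minimal medium, 2% glucose and 1 M sorbitol. Collect triple the number needed, because only about a third recover.
6. Shake gently at 28 °C for 96 hours, then sporulate 10 µL on potato dextrose agar.
7. Measure flask endoglucanase per unit mycelial protein near day five, as cellulose confounds dry weight. Include random picks to gauge enrichment and a marker-matched parent, because the auxotroph may underproduce.

The model remains a hypothesis, since inducer and cell form change along with time. Check it with a secretion time course, and sample later if no tail appears. The signal's location is also unknown, so only the enzyme assay establishes secretion.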